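Why might a perfectly good component do almost nothing? The enzyme Cas13 needs guide RNAs beside it to attack messages in the cytoplasm. The standard U6 promoter produces guides that largely stay behind in the nucleus, so their potency is underestimated.

Several calcium indicators fail in cultured locust neurons because the cells clear them from the cytosol, outward or into internal compartments, leaving feeble responses. The guide scarcely arrives and the dye doesn't stay, but either way, too little is where it is needed.

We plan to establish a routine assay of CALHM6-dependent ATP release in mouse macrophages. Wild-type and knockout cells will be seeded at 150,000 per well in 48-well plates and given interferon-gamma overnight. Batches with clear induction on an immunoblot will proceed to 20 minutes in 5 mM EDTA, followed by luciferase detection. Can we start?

This batch check would pass cells whose channel is as misplaced as a nuclear guide, since a blot pools surface and internal protein. Good batches would then appear to lack activity. Although brief chelation opens CALHM1, it gives no detectable release through well-expressed CALHM6, which probably remains internal until activation recruits it. Revise the protocol before starting.

1. Use resting cells in ordinary calcium-containing medium, omitting EDTA.
2. Add 1 mM ARL 67156 to every well to inhibit ATP breakdown.
3. At the same time, give half the wells of each genotype 50 µg/ml poly(I:C) and 100 ng/ml LPS.
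4. Let ATP build up for three hours at 37°C, with no washes.
5. Report the stimulated rise in wild type minus that in knockout.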